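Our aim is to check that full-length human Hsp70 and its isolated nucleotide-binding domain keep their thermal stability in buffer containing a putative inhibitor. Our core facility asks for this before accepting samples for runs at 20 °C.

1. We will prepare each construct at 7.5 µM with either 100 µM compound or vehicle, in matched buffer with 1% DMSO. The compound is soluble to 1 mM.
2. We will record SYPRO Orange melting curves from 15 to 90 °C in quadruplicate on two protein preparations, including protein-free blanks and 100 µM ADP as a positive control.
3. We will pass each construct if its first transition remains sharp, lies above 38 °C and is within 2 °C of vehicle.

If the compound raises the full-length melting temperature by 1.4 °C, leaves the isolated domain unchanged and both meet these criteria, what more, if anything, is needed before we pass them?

A rise of 1.4 °C falls inside the 2 °C window, and a sharp first transition above 38 °C puts both midpoints more than 18 °C above the run temperature. I would expect both constructs to be essentially fully folded at 20 °C, which is what the facility wants to know.

I do wonder whether 100 µM is enough to reveal an effect. It is about thirteen times the protein concentration, so binding would barely deplete it, although a weak site might remain partly empty. A higher concentration could enlarge the shift or begin to destabilise the protein. But that would describe a different buffer from the one being submitted, so a titration would not change this decision. Precipitation of the compound also seems unlikely at a tenth of its stated solubility.

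Could the curves be falsely reassuring? The DMSO is matched, so solvent does not explain the difference. Protein-free blanks would expose fluorescence from the compound or its interaction with the dye, and severe quenching or substantial prior unfolding would be hard to reconcile with clear transitions so close to vehicle. ADP tests whether the assay can register a shift, while quadruplicates on two preparations guard against a stray well or an odd batch.

The difference between the constructs is the tempting thing to pursue. It might reflect binding outside the nucleotide-binding domain, an effect on contacts between domains, or a small change in how overlapping transitions are fitted. I cannot choose among those from these data, and I would not infer a binding site or inhibition from them. Yet none of these explanations implies that either protein is unstable at 20 °C, and the criteria do not require the two to respond alike.

Provided the planned controls behave, I am confident that nothing more is needed. I would pass both constructs and send them to the facility.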